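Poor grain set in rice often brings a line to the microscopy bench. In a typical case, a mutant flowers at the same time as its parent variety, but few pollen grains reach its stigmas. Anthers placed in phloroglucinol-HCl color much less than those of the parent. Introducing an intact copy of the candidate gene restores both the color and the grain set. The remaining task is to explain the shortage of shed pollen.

Most workers would first connect the two observations and propose that poorly lignified anthers cannot split. Yet the reagent mainly detects coniferaldehyde residues and can greatly exaggerate lignin loss. A nearly unstained anther may open normally while its pollen aborts inside. Genetic rescue fits either explanation, because the gene may influence walls and pollen separately. How often the stain misleads is unknown, so each line needs direct examination.

Use at least three plants each of mutant and parent. The first two steps decide the diagnosis.

1. Follow opening. Section anthers from before flowering through anthesis, stain with toluidine blue, and compare the timing of septum and stomium rupture. Record pollen abundance throughout, because losses can occur late.
2. Inspect the contents. Treat whole anthers with Alexander stain, which colors cytoplasm purple and leaves aborted grains as green, collapsed walls. Shed samples cannot separate retained pollen from absent pollen.
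3. Evaluate the remaining grains. Look for three nuclei with DAPI, and test germination in vitro immediately after collection, since rice pollen is short-lived.
4. Obtain a second measure of lignin. Image cleared endothecium with fixed confocal settings, exciting at 405 nm and collecting at 420–530 nm. Loss of both fluorescence and staining supports reduced deposition, whereas persistent fluorescence suggests altered composition. Wall-bound ferulate also fluoresces in grasses, and a compositional claim requires chemical analysis.
5. Make crosses. Failure of parental pollen to set grain on mutant pistils reveals an additional female defect. Reciprocal crosses between heterozygotes and the parent reveal gametophytic effects when fewer than 50% of progeny are heterozygous.

Diagnose failed dehiscence when anthers holding pollen stay shut or open late. When they open punctually and contain shriveled grains, diagnose pollen abortion and describe the staining as a separate trait. Without these observations, the cause remains undetermined, and a dehiscence defect should not even be called likely.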